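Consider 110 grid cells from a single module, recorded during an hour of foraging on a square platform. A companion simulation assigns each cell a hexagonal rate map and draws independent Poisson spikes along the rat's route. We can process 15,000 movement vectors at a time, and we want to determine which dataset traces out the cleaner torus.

Model counts as Poisson with mean g(t)λ(x), where λ is spatial tuning and g is shared gain. Signal-to-noise is then √(gλ).

If g oscillates, as it plausibly does in recordings, high activity identifies reliable moments, while random draws admit noisy troughs. If g is constant, high activity mostly identifies chance spikes, so random draws do better.

Therefore, compare barcodes from both datasets under both selections, and report any reversal. Test this still tentative mechanism by also simulating g as rectified, summed cosines at the recorded frequencies, averaging one. That control should mimic the recording.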